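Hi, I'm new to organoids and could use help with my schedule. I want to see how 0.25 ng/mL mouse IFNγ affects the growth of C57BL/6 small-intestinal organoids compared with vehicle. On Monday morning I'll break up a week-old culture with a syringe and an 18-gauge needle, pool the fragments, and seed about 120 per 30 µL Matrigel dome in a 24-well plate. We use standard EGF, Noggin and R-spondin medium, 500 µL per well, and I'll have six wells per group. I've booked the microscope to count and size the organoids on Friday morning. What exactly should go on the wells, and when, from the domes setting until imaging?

Your needle does more than split the culture, because it also leaves open, wounded fragments that need to reseal. IFNγ can injure stem and Paneth cells, so adding it immediately risks mixing an effect on recovery with the effect on growth you want to measure. Your dose is low and might be tolerated, but waiting a day costs little and still leaves 72 hours of exposure.

The cytokine stock brings its buffer and usually a carrier protein. Carrier is useful because very dilute protein sticks to plastic, and it won't confound anything if the vehicle matches. Matrigel carries growth factors of its own, but both groups get the same gel and fragment pool. The dome initially dilutes the dose by only about 6%, and IFNγ can diffuse through it, so you needn't mix any into the gel.

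The medium loses activity at 37 °C, which a change after two days covers comfortably at your seeding density. Mouse small-intestinal fragments supply their own Wnt through Paneth cells and normally survive mechanical passage well, so you need neither added Wnt nor ROCK inhibitor. For easy pipetting, 10 µL of 100 ng/mL IFNγ in PBS with 0.1% BSA, made up to 4 mL with medium, gives 0.25 ng/mL and covers six wells. The vehicle is the same mixture without cytokine.

On Monday, set the domes for 15 minutes at 37 °C, then add 500 µL of warm EGF/Noggin/R-spondin medium per well. On Tuesday morning, replace it with 500 µL of that medium containing freshly diluted 0.25 ng/mL IFNγ or matched vehicle, six wells each. Repeat that change on Thursday morning and image on Friday morning. I'm confident this gives a fair growth comparison.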